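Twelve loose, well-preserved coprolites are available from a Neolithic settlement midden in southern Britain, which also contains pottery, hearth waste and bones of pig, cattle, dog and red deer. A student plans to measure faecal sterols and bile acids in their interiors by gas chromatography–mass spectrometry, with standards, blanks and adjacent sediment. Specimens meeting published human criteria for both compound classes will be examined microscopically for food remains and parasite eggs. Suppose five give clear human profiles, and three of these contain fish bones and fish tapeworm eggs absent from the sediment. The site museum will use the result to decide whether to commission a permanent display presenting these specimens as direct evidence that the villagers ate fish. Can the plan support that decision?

I need two things to hold: the fish must have passed through a gut, and that gut must have been human. Bones and eggs inside well-preserved specimens, but absent from adjacent sediment, make midden contamination unlikely. Blanks and standards cover the laboratory side.

Could another animal give a human profile? Cattle and deer should be separated by their plant-derived stanols, and pigs by hyodeoxycholic acid. Dogs ordinarily produce little coprostanol, so at first they seem excluded too.

But these compounds record what was swallowed as well as what the gut made. Dogs eat human faeces, and this settlement had both dogs and a midden. Ingested coprostanol and bile acids could pass into their droppings. Because a dog's own bile acids overlap with ours, there is no distinctive marker like the pig's to expose the mixture. My two chemical tests could therefore agree for the same wrong reason.

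Do the fish remains rescue the attribution? Dogs scavenge fish and host fish tapeworm, so they don't. The bones and eggs might have come from swallowed human faeces, but they could also reflect the dog's own diet. Three positives don't resolve this, since dogs at one midden would share habits. Nor does the listed refuse offer independent evidence of people eating fish.

I therefore need evidence of the producer that doesn't rest on steroids. Host DNA could provide it, if it survives. Abundant dog DNA would undermine the attribution even with some human DNA present, whereas authentically ancient, predominantly human DNA would support it.

As it stands, I don't think the plan can justify the display. I would reserve clean interior material before extraction, shotgun sequence the fish-positive specimens, and commission the claim of direct evidence only if that supports a human producer.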